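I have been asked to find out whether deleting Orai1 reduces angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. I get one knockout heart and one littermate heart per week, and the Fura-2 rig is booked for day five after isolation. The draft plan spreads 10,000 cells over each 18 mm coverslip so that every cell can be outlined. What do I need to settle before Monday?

My main problem is the plating. Spreading 10,000 cells over 254 mm² gives about 40 cells/mm². By day five, fibroblasts that sparse become myofibroblast-like, release less Ca²⁺ and may show no entry. Both genotypes could look like knockouts.

I want over 300 cells/mm² locally, so I will shrink the wetted area. I'll pre-plate each non-myocyte fraction in 10% serum, change the medium at two hours, and trypsinize at 24 hours. Then I'll put 10,000 cells in 10 µL on each dry coverslip. A 5 mm drop gives about 500 cells/mm², and 6 mm is my limit. After one to two hours in a humidified incubator, I'll gently add 2 mL of medium. At least a day before imaging, I'll replace serum with 0.01% BSA.

I'll record from small regions inside central cells, matching density and age between genotypes. The density target rests on limited evidence, so I'll count nuclei, stain a spare coverslip for the myofibroblast marker α-SMA, and confirm entry in littermate cells first.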